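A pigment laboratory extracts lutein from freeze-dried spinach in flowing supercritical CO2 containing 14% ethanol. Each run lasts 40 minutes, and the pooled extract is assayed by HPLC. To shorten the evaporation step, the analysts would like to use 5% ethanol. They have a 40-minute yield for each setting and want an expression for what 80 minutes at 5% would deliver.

First measure the 5% condition's own curve. Collect timed fractions for at least 80 minutes, do the same at 14%, and calibrate the detector down to the dilute late fractions.

The reason follows from how yield accumulates. Let Y be cumulative yield per gram, and let F = flow × time / plant mass. Suppose a given fluid can reach an amount A, and each portion removes a fixed share of what remains. Then dY/dF = k(A − Y), so

Y = A × (1 − exp(−kF)).

Nothing requires two fluids to share A. The leaf might retain solute against the weaker one, although that explanation is unproven.

Doubling the time multiplies yield by

G = Y(2F)/Y(F) = 1 + exp(−kF).

If r is the weak-to-strong yield ratio at 40 minutes, the longer run delivers r × G of current yield, with G taken from the weaker curve.

Suppose r is 0.4. If the weaker run is already 90% of the way to its plateau, G is 1.1 and you get 0.44. Assuming a common plateau that the stronger run has reached instead forces the answer 1 − (1 − r)² = 0.64. Endpoints cannot tell you which applies. Published evidence is mixed, and weaker conditions sometimes nearly catch up, so check your spinach.

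Plot Y against F without scaling curves to their endpoints, which would hide differing plateaus. Fit A and k separately, sharing A only if the curves converge. If the weaker curve still rises, take G from its measured late fractions. If it ends low, re-extract the residue at 14%. Fresh lutein shows that it was not exhausted.

Finally, vary ethanol, temperature and pressure together in a Box-Behnken design with replicated center points, since their effects can interact. Choose a high plateau and stop when the curve flattens.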